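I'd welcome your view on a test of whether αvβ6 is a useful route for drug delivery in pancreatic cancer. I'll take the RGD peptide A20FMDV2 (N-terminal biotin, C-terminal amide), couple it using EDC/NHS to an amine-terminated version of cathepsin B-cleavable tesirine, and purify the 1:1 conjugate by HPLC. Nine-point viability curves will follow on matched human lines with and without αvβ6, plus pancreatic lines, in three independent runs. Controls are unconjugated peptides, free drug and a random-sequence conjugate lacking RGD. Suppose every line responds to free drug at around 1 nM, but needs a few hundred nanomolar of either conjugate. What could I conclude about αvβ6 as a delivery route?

Let's write out the peptide, NAVPNLRGDLQVLAQKVART, and follow it into the coupling tube. EDC activates carboxyl groups. The C-terminus is an amide, biotin's carboxyl is already used in its attachment, and there is no glutamate. That leaves just one, the aspartate side chain of RGD. Within minutes it is activated, and the drug's amine then turns it into a bulky, neutral amide. We get a 1:1 conjugate with the expected mass, which HPLC duly purifies.

Now our molecule meets a cell bearing αvβ6. To bind, it needs that aspartate's carboxylate to coordinate the metal ion in the β6 subunit. A payload attached at a distant site is often tolerated, but here we have removed the essential contact from virtually every molecule. Even changing aspartate to glutamate largely abolishes RGD binding. Our conjugate therefore drifts away, just as the random-sequence control does.

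Over the following days, a little is swallowed by fluid-phase uptake or cleaved in the medium. Delivering the equivalent of roughly 0.3% of a 300 nM dose would match 1 nM free drug, which readily explains similar weak killing in every line. Could poor cathepsin cleavage be responsible instead? Free-drug sensitivity doesn't exclude that, but cathepsin B is widespread, so failure in every line is much less likely than the defect built into our structure.

We could conclude nothing about αvβ6 as a delivery route, because this conjugate would never have engaged it. We should remake it with a terminal cysteine and maleimide-bearing tesirine, leaving RGDLQVL untouched, and build the control the same way. Before repeating the curves, we confirm that the finished conjugate binds and enters only αvβ6-positive cells, since the unconjugated peptide cannot vouch for it. Greater potency on positive cells, reversed by excess free peptide, would then support the route.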